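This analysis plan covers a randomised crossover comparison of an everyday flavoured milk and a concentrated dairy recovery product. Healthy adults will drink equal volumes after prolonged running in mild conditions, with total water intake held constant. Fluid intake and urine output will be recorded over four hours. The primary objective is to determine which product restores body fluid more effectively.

Retention will first be calculated as (intake − urine)/intake. Because this counts stool water as retained, all bowel movements during urine collection will also be logged, with consistency and approximate mass. No movement will be scored as zero. Flavoured milk is partly malabsorbed after prolonged running and sometimes causes diarrhoea, and the crossover will not cancel unequal stool losses.

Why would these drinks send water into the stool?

Carbohydrate left unabsorbed holds water in the bowel, even in people without known lactose intolerance. A concentrated milk supplement causes more malabsorption than ordinary chocolate milk. Concentration might explain that difference, but so might lactose dose or another ingredient. Evidence that it also produces more stool is thin, and whether running worsens absorption is unknown.

Whatever the cause, we will compare the mean within-person urine saving with the extra stool on the same product. Sessions lacking stool records will yield upper bounds only. We will accept the ranking if the extra stool is comparatively small. If it rivals the saving, we will report the ranking as unresolved unless stool water can be measured and subtracted.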